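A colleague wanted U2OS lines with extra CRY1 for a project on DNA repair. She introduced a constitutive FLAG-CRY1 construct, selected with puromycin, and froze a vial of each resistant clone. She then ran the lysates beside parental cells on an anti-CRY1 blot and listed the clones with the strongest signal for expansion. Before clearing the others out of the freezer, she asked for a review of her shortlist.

Put the faint clones back on the list, and drop increased total CRY1 as a requirement at every stage. CRY1 inhibits CLOCK-BMAL1, which drives both the endogenous CRY1 gene and the genes for the PER proteins that protect CRY1 from degradation. A working clone can therefore have over ten times the parental mRNA and stronger target repression, yet less CRY1 protein. Her shortlist may exclude the lines she needs.

She should reprobe for FLAG and advance every clone with a full-length band, however weak. Each then needs DBP qPCR against parental and, ideally, empty-vector cells, calculated as 2^(−ΔΔCt) with a nonglycolytic reference. The clones to keep are those in which DBP reproducibly falls by more than control replicates vary. A weaker endogenous CRY1 band, lower PER1 and PER2, and higher BMAL1 strengthen the case. Repair phenotypes must play no part in the choice.

Evidence for the protein decrease is limited, so she should accept low totals without demanding them, and confirm the pattern in independent clones.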